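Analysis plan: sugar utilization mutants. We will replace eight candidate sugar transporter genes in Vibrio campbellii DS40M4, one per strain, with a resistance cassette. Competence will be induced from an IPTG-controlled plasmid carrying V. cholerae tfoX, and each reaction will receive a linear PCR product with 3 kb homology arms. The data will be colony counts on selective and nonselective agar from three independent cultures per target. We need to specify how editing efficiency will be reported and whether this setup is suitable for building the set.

The host is DS40M4, which transforms strongly once tfoX is induced. That settles the choice of plasmid. Induction of tfoX can understate a strain's capacity when transformants are detectable but scarce. In such a strain, co-expressing the competence regulator qstR, or deleting luxO if quorum sensing is defective, can bring a large gain. A strong transformer needs neither, so construction will use the existing plasmid.

Cultures will be grown at 30°C with 100 μM IPTG in LB supplemented with 200 mM NaCl, 23.14 mM MgCl2 and 4.2 mM KCl. Cells will then receive 300 ng of donor in 28 g/liter Instant Ocean, alongside the routine no-DNA control.

For each culture, efficiency will be calculated as resistant colonies divided by viable cells, with both counts corrected for dilution and plated volume. All three values will be reported for each target, and any reaction without colonies will be entered as below detection. The eight replacements will be built with tfoX induction alone and passed on to the sugar growth assays.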